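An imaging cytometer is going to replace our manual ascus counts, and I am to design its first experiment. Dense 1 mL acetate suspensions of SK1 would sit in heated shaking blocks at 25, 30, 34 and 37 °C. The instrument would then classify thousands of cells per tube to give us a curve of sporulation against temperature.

Counting more cells will not rescue a misleading culture. At 37 °C, I should expect under a tenth of SK1 cells to sporulate in shaken liquid, against three quarters or more on plates, so my curve would fall too early.

I will grow cells overnight in YPD at 30 °C, resuspend them in water, and spread three acetate sporulation plates per temperature. After ten days, I will scrape cells into water for the cytometer. Every point, including 25 °C, will come from plates, which keeps the method constant along the curve.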